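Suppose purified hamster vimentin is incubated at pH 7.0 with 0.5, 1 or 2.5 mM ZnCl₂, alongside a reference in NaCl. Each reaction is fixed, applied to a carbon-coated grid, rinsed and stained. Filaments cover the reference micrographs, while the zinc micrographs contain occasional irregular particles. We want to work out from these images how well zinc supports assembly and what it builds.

Begin with what must happen for an object to appear in a micrograph. It has to form, attach to the film, and survive rinsing and blotting:

Amount seen ∝ amount formed × fraction attached × fraction retained.

Comparing grids therefore compares assembly only if recovery is similar. Zinc, however, can build bundles orders of magnitude larger than single filaments, and grids miss these even after fixation. Poor attachment or retention is the likely, though untested, cause.

To remove both unknown fractions, remove transfer and washing. Combine 5 µL of 10 µM protein with 5 µL of double-strength ZnCl₂ on a slide, cover it, and wait 15 minutes without letting it dry. Objects this large are visible by differential interference contrast, or by confocal fluorescence if one part in five of the protein carries FITC.

The same relation supplies a check. Estimate the amount formed by spinning a parallel reaction at 100,000 × g for 30 minutes and running both fractions on a gel. Abundant pelleted protein alongside bare grids points to low recovery.

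The NaCl reference still needs electron microscopy, since 10 nm filaments lie below optical resolution.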